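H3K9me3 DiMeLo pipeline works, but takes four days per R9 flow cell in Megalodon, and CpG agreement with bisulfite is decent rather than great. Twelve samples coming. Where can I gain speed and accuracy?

Megalodon's all-context model is probably limiting your CpG agreement, because it loses accuracy where 6mA is dense. On R9, call the two marks separately.

- Basecall with Guppy's high-accuracy model, align with minimap2, and call CpGs with Nanopolish or nanoHiMe, whose hidden Markov models tolerate nearby 6mA. Dorado 0.9.x also calls R9 CpGs from POD5, but validate it on labelled DNA first.
- Call 6mA in roughly 50 bp windows with nanoHiMe, setting the threshold against IgG, and join by read ID and position.
- If you need individual adenines, run only long, well-mapped reads over your target and control regions through Megalodon. Broad H3K9me3 domains limit the saving, so choose regions tightly.
- Check GPU use during Megalodon. If it is low, add CPU processes, move the data to a local SSD, and write only mod_mappings, skipping per-read text and aggregation.
- For genome-wide calls, run samples in parallel on rented or cluster machines.

If the twelve samples aren't sequenced yet, R10.4.1 with Dorado and modkit is probably the biggest speed gain and calls both marks together. Bridge with one existing sample, check CpG accuracy there too, and reset your thresholds using a no-antibody control.

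For the bisulfite comparison, merge strands, drop calls with log-likelihood ratios between -1.5 and 1.5, and require at least 10 to 20 reads per site in both datasets. Then compare correlation and mean signed difference inside and outside H3K9me3 domains at matched coverage, since genome-wide agreement can hide local errors. If heavily labelled regions remain worse, try masking CpGs within about five bases of a called 6mA. Benchmark speed and accuracy on one chromosome before launching all twelve.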